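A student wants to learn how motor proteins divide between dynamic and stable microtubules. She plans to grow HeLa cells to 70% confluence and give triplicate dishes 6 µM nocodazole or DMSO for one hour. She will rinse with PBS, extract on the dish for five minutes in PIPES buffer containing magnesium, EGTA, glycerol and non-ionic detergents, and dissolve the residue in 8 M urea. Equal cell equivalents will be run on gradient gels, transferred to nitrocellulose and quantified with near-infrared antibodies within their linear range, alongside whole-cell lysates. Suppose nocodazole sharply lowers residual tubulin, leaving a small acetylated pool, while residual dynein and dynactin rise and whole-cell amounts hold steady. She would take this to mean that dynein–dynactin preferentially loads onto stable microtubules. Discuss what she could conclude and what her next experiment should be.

Let's start with what is left on the dish. Detergent extraction leaves microtubules, but also nuclei, centrosomes, kinetochores, actin and intermediate filaments, and urea dissolves them together. To assign the extra dynein to stable microtubules, we must assume that binding to everything else is the same with nocodazole as with DMSO.

Some worries fall away quickly. Steady whole-cell amounts argue against altered expression, and linear detection deals with saturation. Loading equal cell equivalents avoids the inflation we would get by normalising to a shrinking tubulin signal. One hour is also too short to build a large mitotic population, adding roughly four or five percent of cells.

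However, nocodazole can move dynein without changing the cell cycle distribution much. In any mitotic cells that survive rinsing, unattached kinetochores accumulate dynein and dynactin, which normally leave along microtubules. Late G2 cells recruit both to the nuclear envelope, and removing the tracks could strand motors there or at the cortex. These pools can resist detergent, so the DMSO residue does not supply a matching background. We should also notice that motor rises while polymer falls sharply. Each surviving microtubule would have to carry far more dynein, which is possible, but binding elsewhere explains the blot just as well. Even real crowding onto survivors might reflect displaced motors using the only tracks left.

She can conclude that nocodazole increases detergent-resistant dynein and dynactin, but I am fairly confident that calling this a preference for stable microtubules risks misidentifying their location. Her next experiment should be to image identically extracted cells from both treatments, staining for the motor complex, acetylated and total tubulin, and kinetochore and nuclear envelope markers. If the extra signal sits away from microtubules, her reading fails. If it follows acetylated microtubules, and these also carry more motor per unit length than their unacetylated neighbours in DMSO cells, we have good support for a preference.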